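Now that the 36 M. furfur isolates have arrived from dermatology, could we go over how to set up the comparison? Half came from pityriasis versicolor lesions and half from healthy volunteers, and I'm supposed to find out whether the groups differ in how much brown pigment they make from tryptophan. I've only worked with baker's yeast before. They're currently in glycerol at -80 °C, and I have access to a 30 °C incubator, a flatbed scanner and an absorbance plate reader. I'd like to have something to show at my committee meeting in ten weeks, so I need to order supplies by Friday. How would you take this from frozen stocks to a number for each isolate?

I'd grow standardised spots on peptone-free Dixon agar with tryptophan and score their darkness with the scanner. The traditional Tween 80 agar can make capable producers look weak at low tryptophan doses, possibly because it lacks added sulfur. Unlike baker's yeast, Malassezia needs lipid and won't grow on plain YPD.

Order modified Dixon ingredients (malt extract, peptone, ox bile, Tween 40, glycerol, oleic acid and agar), L-tryptophan, Tweens 20, 60 and 80, glucose, the salts below, about 500 small Petri dishes, a grey card and a reference strain such as CBS 1878.

In weeks one and two, revive on Dixon at 30 °C, subculture once and freeze spares. Per litre, make pigment agar with 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar, adding filter sterilised tryptophan after autoclaving. Leave out peptone and ammonium, which suppress pigment.

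Wash four-day-old cells twice in saline with 0.05% Tween 80 to limit clumping, adjust to OD600 1 and spot 10 µl. Give each isolate its own plate, because pigment diffuses, and incubate bagged in darkness.

Pilot six isolates in weeks three and four at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, scanning at days 4, 8 and 10 to choose a dose and endpoint before darkness saturates. Then run all 36, coded and in duplicate with a tryptophan-free control each, three times, starting a week apart.

Pigmentation can depend on the medium, so retest pale isolates for ten days on tryptophan minimal agar (per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar).

Scan with automatic corrections off. In ImageJ, subtract the mean grey value within a fixed circle covering colony and halo from that of the isolate's control, using uninoculated plates to correct for background, and record colony size to check for growth differences. Average the runs and compare 18 values against 18 with Welch's t-test. If scans saturate, read ethyl acetate extracts, dried and redissolved in DMSO, near 400 nm.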